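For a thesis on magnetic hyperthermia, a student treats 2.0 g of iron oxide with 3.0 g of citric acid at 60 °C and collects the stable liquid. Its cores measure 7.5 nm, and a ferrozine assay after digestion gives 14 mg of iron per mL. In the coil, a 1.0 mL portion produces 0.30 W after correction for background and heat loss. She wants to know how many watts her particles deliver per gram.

Question 1. The usual calculation converts total iron to 20 mg of oxide and gives 15 W/g. What is wrong with it?

Answer. It assumes that all the iron heats. Warm citric acid can leave around half as dissolved complexes or ultrasmall particles, which ferrozine detects after digestion but which contribute negligible power.

Question 2. How should she find the mass that does heat?

Answer. She should measure a frozen aliquot of the final liquid in a magnetometer up to about 5 T and subtract the diamagnetic background. Extending the high-field line back to zero field gives the spontaneous moment, which excludes paramagnetic iron. Dividing this by σ, about 50 A·m²/kg for her core size, gives the aliquot's magnetic oxide mass.

Question 3. Suppose a 50 µL aliquot gave an intercept of 2.5 × 10⁻⁵ A·m². What would follow?

Answer. It would contain 0.50 mg of magnetic oxide, or 10 mg/mL. The specific loss power would be 0.30/0.010 = 30 W/g, a value proportional to the assumed σ. Checking against total iron gives a magnetic fraction of 0.70 × 10/14 = 0.50, whereas a citrate-free control should give nearly one.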